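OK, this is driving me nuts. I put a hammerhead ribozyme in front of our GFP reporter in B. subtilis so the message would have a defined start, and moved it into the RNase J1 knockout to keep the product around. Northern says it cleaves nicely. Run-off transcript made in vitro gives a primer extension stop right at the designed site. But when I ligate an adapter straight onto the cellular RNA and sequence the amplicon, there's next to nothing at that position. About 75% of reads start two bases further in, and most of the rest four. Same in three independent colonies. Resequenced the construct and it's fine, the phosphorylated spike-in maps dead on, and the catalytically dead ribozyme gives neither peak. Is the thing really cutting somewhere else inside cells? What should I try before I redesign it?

Probably not. Hammerheads leave a 5′ hydroxyl, which your ligation can't capture. In B. subtilis lacking J1, an unidentified activity trims two nucleotides from the hydroxyl ends left by the glmS ribozyme and EndoA, exposing a ligatable monophosphate, and it can repeat. Extending that to a hammerhead is an inference, but it fits both your peaks. Those reads could represent a small minority of the product.

- Treat the cellular RNA with T4 polynucleotide kinase and 1 mM ATP before ligation, alongside untreated RNA and your cleaved run-off transcript. The designed end should appear with kinase.
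- Run primer extension on cellular RNA beside the in vitro product to see what fraction is actually trimmed.

If the designed end dominates, keep the construct. If it's mostly trimmed, try a stem at the very 5′ end, or start transcription directly at the desired base if a triphosphate is acceptable.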